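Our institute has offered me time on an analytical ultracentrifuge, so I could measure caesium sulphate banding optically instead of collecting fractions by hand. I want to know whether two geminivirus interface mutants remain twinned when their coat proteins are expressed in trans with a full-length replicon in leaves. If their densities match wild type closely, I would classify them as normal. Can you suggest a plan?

Your instrument still measures buoyant density, which mainly reports composition, however precise the optics. In this expression system, interface mutants can match wild-type banding while making paired isometric shells and no detectable geminates. Certain Ageratum yellow vein virus mutants do so, and others could make either form. Prepare wild type and both mutants identically, dialyse them, and examine coded negative-stain electron micrographs. Only pairs with a straight, full-width dividing line count as geminate. Expect these in the control, compare frequencies wherever they occur, and classify a mutant lacking them as defective.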